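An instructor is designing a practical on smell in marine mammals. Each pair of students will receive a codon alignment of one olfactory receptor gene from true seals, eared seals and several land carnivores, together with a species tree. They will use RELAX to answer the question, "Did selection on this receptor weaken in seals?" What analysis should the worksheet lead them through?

The natural first attempt is to mark every seal branch as test and run the program once. To see what that assumes, consider how the alignment arose. After the two families separated, each accumulated substitutions under its own history of selection. RELAX describes a change in selection by raising each reference dN/dS class, ω, to a power K. The families therefore have classes ω^K₁ and ω^K₂, and nothing requires the exponents to match.

Take ω = 0.25 for illustration. An exponent of 0.5 relaxes it to 0.5, while an exponent of 2 intensifies it to 0.0625. A joint run imposes K₁ = K₂, and no single exponent moves 0.25 both up and down. Whichever direction that run reports is wrong for one family.

It follows that each exponent needs its own fit. For the fits to be comparable, both need the same land carnivores as reference, with the untested seal family excluded from it. Two tests also require corrected p-values.

The worksheet should therefore specify one joint run and two family runs. Students will keep the joint answer when directions match, and hand in separate answers when the families shift significantly in opposite directions.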